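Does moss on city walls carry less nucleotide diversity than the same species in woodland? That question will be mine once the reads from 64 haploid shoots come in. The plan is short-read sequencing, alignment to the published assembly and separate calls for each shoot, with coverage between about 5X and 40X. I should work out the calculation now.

I should plot within-habitat and reference distances against coverage, both with and without requiring calls in all shoots. Each distance will be differences over sites that both quality-masked sequences cover, invariant sites included. In separately called haploid flies, demanding completeness selectively discards variation while making depth bias look repaired. Whether moss follows suit is for my plots to show. Should unfiltered distance increase with coverage, I'll restrict myself to shoots beyond the leveling point and replot. Should the requirement reduce per-site diversity or draw shoots toward the assembly, I'll remove it.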